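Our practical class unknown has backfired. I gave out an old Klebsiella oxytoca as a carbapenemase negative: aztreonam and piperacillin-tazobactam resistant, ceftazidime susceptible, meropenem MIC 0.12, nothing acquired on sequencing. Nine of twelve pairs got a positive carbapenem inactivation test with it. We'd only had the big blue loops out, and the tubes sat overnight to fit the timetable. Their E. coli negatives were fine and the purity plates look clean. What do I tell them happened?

Tell them they most likely got a false positive from K. oxytoca's chromosomal K1 (OXY) beta-lactamase. That susceptibility pattern is classic for K1 hyperproduction, which needs no acquired gene. The modified carbapenem inactivation test calls for a 1 µL loopful and four hours, whereas blue loops usually hold 10 µL. With that much enzyme overnight, even feeble hydrolysis can exhaust the disc. The meropenem MIC stays low because it is measured with far fewer cells. The E. coli lacked K1, so stayed negative.

To demonstrate it:

1. Compare 1 and 10 µL loopfuls, each for four hours and overnight, in 2 mL tryptic soy broth with a 10 µg meropenem disc.
2. A negative (at least 19 mm) is likely under standard conditions, though even that inoculum is heavy enough for some hyperproducers to test positive. If it stays positive, try twofold inoculum dilutions, which should restore the zone. True carbapenemases can dilute out too, so also recheck the stock's identity and run carbapenemase PCR.

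Next year, put out 1 µL loops and have someone plate the discs at four hours.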